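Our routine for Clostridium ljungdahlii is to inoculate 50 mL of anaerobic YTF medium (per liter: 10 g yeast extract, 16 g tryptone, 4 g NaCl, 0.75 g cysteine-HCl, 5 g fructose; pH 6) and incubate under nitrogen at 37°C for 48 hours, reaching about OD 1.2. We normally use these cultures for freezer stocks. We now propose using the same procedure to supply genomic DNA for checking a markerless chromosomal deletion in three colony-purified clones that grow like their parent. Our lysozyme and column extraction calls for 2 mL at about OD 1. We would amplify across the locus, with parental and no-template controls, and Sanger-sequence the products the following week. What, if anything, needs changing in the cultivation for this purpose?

Let's see, the extraction wants 2 mL at about OD 1, and you get 50 mL at 1.2, so there's plenty of material at essentially the right density. That aliquot should hold several hundred million cells or more, which means DNA on the order of micrograms, while a PCR needs nanograms.

At 48 hours the cells may well be in stationary phase, so could they be harder to open, or starting to lyse? Possibly, but even a tenfold loss of yield would leave ample template. The fructose is about 28 mM and will go largely to acetate, so the pH will fall. Still, fermentation acidity at 37°C is mild treatment for DNA over this time, and you only need intact copies of one amplicon. Some fragmentation wouldn't stop that.

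What about carryover from the medium? Pelleting removes most of the cysteine, salts and peptides, and the column washes deal with the remainder. Any DNA from the yeast extract shouldn't match your locus-specific primers. Nitrogen is fine as the headspace because fructose supplies the carbon and energy, and oxygen at harvest doesn't matter because the cells needn't survive.

Could the growth period distort the genotype? A markerless deletion needs no selection to maintain it, and a pure clone has no copy from which to restore the missing sequence. These clones are colony-purified and grow like the parent, so there's little scope for one culture to select a different population. Amplifying across the locus beside the parent distinguishes the alleles, the no-template control covers reagent contamination, and sequencing confirms the junction. DNA and PCR products will both keep frozen until the following week.

Nothing in the cultivation needs changing. Grow the three clones and the parent as usual and extract as planned.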